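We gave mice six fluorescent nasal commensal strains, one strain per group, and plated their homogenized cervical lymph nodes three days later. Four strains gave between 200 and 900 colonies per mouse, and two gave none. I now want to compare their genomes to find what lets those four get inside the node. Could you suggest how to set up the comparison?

First check your grouping. Bacteria lodged on the capsule or in attached lymphatics can yield hundreds to a thousand colonies, so your four strains may hardly enter at all. Repeat the dosing, with separate mice for plating and microscopy. Section untrimmed nodes at several depths, stain B220 and CD3, and scan whole sections, margins included. Count intact bacteria in surrounding tissue, capsule or subcapsular sinus, B-cell zones and T-cell zones. For the genome comparison, classify a strain as entering only when positive cultures accompany bacteria within those zones.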